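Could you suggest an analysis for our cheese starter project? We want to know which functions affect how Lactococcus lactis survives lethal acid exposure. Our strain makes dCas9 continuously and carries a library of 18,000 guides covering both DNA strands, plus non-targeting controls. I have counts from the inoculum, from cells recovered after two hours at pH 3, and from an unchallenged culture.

Most pipelines keep only guides pairing with the coding strand, but continuous repression eliminates those against ribosomal genes before the challenge. Recover these genes through their template-strand guides, which persist as mild knockdowns.

Keeping strands separate, calculate log2(acid/unchallenged) from guide frequencies, average by gene, and plot template-strand scores by functional class against non-targeting controls. Expect ribosomal genes to rise together, since reduced translation tends to protect cells. For acid-stressed Lactococcus this is an extrapolation from antibiotics, so measure protection with absolute colony counts. A flat score may simply mean insufficient repression.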